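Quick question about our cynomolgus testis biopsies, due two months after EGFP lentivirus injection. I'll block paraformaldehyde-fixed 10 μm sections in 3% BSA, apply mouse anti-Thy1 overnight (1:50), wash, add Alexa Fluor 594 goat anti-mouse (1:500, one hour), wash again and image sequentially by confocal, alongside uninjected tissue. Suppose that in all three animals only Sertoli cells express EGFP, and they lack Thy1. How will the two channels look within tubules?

The green signal begins as soluble EGFP in Sertoli cytoplasm and nuclei. Paraformaldehyde holds it in place and generally preserves useful fluorescence, assuming frozen sections without harsh solvent processing. It will not pass appreciably into neighbouring germ cells, but Sertoli processes wrap closely around them. A green process and a Thy1-positive membrane can therefore share pixels. That could give thin yellow edges, especially in projections, but it should not fill a germ cell with green in a single confocal plane. Sequential acquisition makes bleed-through between these well-separated fluorophores minor.

The red signal depends on the primary binding Thy1 and the secondary staying only where the primary is. Goat anti-mouse could stick to tissue or cross-react with monkey IgG. However, endogenous IgG lies mainly in vessels and interstitium, and the severe background of staining mouse tissue with a mouse antibody does not apply here. To change your reading, nonspecific binding would have to outline cells inside tubules as brightly as real Thy1. After BSA blocking and washing, with secondary at 1:500, faint haze is more likely. A section without primary would check this, since uninjected tissue receives both antibodies.

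Testis also contains autofluorescent lipofuscin that can appear in both channels. It forms granules, unlike cell-filling EGFP or membrane Thy1, and your uninjected sections will show its appearance.

You should see the two channels marking different cells in all three animals. Transduced Sertoli cells will be green, extending from the basement membrane towards the lumen. Sparse Thy1-positive spermatogonia will appear as red outlines near the basement membrane with EGFP-negative interiors, often cupped by green processes. Expect no truly double-positive cells, and in uninjected tubules expect similar red staining without specific green signal.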